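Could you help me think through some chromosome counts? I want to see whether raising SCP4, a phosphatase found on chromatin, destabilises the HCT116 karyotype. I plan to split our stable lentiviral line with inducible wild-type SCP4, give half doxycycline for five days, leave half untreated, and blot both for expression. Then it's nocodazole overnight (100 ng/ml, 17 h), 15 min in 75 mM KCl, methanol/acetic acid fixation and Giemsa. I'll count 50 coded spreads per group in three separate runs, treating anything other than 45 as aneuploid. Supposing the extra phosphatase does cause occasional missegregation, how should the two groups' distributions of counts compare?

Both groups should peak at 45, but the induced distribution should be broader, with more cells at 44 and 46 and a few further out. Untreated cells will show some deviations too, often losses during spreading, so extra gains are especially telling.

Could doxycycline or sheer protein load produce that pattern? Ordinary inducing doses are unlikely to cause appreciable missegregation in five days. Crowding chromatin with SCP4 would matter if you claimed a catalytic mechanism, but it would still be an effect of raising SCP4, which is what you're asking about. The expectation holds: the same mode, with a modestly larger aneuploid fraction after induction.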